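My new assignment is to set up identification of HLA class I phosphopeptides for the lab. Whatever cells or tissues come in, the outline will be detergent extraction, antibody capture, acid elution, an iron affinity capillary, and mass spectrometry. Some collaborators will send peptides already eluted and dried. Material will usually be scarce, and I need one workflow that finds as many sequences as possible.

What has to be separated from what? I need peptides of widely varying polarity, free of detergents and polymers that suppress ionization. C18 is a poor fit because it can retain those contaminants and lose the most hydrophilic peptides. Hydrophilic interaction chromatography (HILIC) suits the job and spares me a lossy size filter, so I'll build around it.

I also need the capillary to keep flowing, which means digesting DNA. Lysates will receive Benzonase at 100 U/mL with 2 mM MgCl₂, and I'll check that no EDTA is mopping up the magnesium. Dried arrivals will receive 5 U in 100 µL of 20 mM Tris (pH 8)/2 mM MgCl₂ at 37 °C for an hour, though histones may remain. Phosphopeptide standards go in next to reveal losses and incomplete esterification.

The HILIC bed will be 10 µL of 12–20 µm, 200 Å polyhydroxyethyl aspartamide, settled on glass fiber in a tip at 350 × g. I'll condition it with successive 100 µL volumes of 0.5% formic acid, loading solvent (90% acetonitrile/20 mM ammonium formate, pH 3), 200 mM ammonium formate, and water, finishing with loading solvent twice.

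Dry peptides get 10 µL of 200 mM ammonium formate, then 90 µL acetonitrile, and go onto the bed. One 100 µL loading solvent wash precedes two 100 µL elutions with 50% acetonitrile/0.2% acetic acid. Unbuffered formic acid is out because proteins would follow. I'll judge enrichment input from an aliquot's peptide signal, polymer ladders, and β2-microglobulin.

How do I keep carboxylates off the iron? After drying, plus two dryings from methanol, I'll run two hood reactions in 80 µL anhydrous 3 M methanolic HCl, evaporating after each. Fifteen minutes apiece is enough, and longer invites side chemistry.

Finally, I'll feed Fe-NTA at 0.5 µL/min with the sample in 50 µL of 1:1:1 methanol/acetonitrile/0.01% acetic acid, and specify +14.0157 Da for Asp, Glu, and C-termini when searching.

The case for HILIC is preliminary and concerns total HLA peptides. I'll halve our first plentiful sample and check phosphopeptide yield against C18.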